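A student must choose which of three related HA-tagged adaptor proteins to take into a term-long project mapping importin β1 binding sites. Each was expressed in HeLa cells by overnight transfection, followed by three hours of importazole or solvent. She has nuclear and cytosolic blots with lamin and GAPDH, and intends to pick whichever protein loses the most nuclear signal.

These adaptors are transiently expressed, so importazole may lower their overall levels.

**Why might she choose wrongly?** The largest nuclear loss could simply reflect the largest fall in abundance.

**What should decide instead?** She should divide the proportion of normalised nuclear signal retained by the cytosolic proportion retained. Good candidates score below one across three repeats, even if both bands fade.

**What must she verify before committing?** A non-nuclear HA control sharing the promoter should show no comparable nuclear loss. Because the decline is not universal and proteins can respond differently, she should also check every construct in whole lysate.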